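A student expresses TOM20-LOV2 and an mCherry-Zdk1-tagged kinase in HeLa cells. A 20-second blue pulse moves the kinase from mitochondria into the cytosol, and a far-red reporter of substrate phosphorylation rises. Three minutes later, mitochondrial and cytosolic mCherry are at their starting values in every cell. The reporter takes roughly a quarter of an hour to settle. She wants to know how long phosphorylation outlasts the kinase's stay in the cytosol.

**What would most people try first?**
They would fit each cell's reporter decay and summarize across all cells.

**When would that mislead?**
It misleads when cargo remains cytosolic in darkness. Plain TOM20-LOV2 can aggregate and recapture poorly despite normal release and fast LOV2 reversion, so continuing stimulation can resemble a lasting response.

**Does that concern apply here?**
No. Both mCherry signals returned to baseline in every cell, so the kinase was recaptured. She should keep all cells, fit the reporter from three minutes onward, and report its persistence as usual.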